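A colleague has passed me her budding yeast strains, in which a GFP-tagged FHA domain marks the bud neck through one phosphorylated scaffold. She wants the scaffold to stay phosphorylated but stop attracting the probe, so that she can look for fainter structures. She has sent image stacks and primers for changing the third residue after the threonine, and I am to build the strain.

I doubt one substitution will release the probe. It could also grip the scaffold elsewhere, or the scaffold could simply present most of the exposed phosphothreonine. I'll model the complete phosphorylated complex against a non-recruiting substrate's, choose scaffold-only contacts beyond the motif, and alter scaffold, probe and both. Before believing any dimming, I'll check phosphorylation, probe abundance and bright clumps. Should domains with other preferences follow this scaffold too, availability becomes likelier. The limited evidence is bacterial, so I need these tests in yeast, and I'll warn her that releasing one target may reveal no others.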